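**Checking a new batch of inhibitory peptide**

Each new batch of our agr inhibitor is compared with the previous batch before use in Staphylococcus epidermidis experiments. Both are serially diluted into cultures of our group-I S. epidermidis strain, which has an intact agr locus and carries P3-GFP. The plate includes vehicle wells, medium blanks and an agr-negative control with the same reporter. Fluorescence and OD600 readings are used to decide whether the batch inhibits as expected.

These cells fluoresce because their own autoinducing peptide (AIP) stimulates AgrC and AgrA. Extra confirmation is needed when those proteins are transplanted into Bacillus subtilis, where basal AgrA activity can leave a twofold window and native inhibitors can activate. S. aureus AIP-III gives roughly 70% of the cognate response on AgrC-I there. Our reporter is already the species we work on, so read its response directly.

1. Divide blank-corrected fluorescence by blank-corrected OD600 to obtain F, because denser cultures are brighter.
2. Confirm that vehicle wells are well above the agr-negative control, since inhibition is measurable only once agr has switched on.
3. Exclude doses that impair growth, because sick cells can dim for unrelated reasons.
4. Calculate percent inhibition as 100 × (F_vehicle − F_sample)/(F_vehicle − F_negative), which removes signal unrelated to agr.
5. Fit both dilution series, because a single saturating dose can conceal lost potency.
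6. Accept the batch if its IC50 and maximum inhibition match the previous batch within normal assay variation. No second host is needed, as this is the native measurement.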